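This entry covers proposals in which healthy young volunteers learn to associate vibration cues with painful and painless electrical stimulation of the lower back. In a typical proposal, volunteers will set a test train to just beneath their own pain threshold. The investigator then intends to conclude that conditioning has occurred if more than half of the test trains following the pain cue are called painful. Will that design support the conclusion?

Each report comes from a current chosen under the volunteer's control and later delivered by computer amid other trials. Such trains are mostly called painful after either cue, around three quarters overall, for reasons that remain unsettled. Exceeding half therefore does not demonstrate conditioning.

1. Give both cues the same test train, and subtract each person's painful proportion after the safe cue from that after the pain cue. Calibration error and drift can move both rates, so the difference is the evidence for learning.
2. Pilot the final train within the complete conditioning task, aiming for about 50% painful across cues. The difference is still detectable at three quarters, but a ceiling may reduce it.
3. Count again after every recalibration, because self-chosen currents roughly double over a session.
4. If the rate is well above half, try two pulses or a lower target, then pilot again, because neither is an established cure. With a lower target, verify that the painful training stimulus remains painful.

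Approve the proposal once it uses the cue difference and its pilot stays near half.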